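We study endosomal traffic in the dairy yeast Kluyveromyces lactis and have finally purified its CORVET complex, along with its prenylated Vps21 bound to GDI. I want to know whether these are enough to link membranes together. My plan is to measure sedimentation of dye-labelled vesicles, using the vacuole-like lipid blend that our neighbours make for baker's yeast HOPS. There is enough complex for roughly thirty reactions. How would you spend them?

Spend them on a PI3P series in a complete dilinoleoyl background. Baker's yeast CORVET tethers efficiently at about 10 mol% PI3P, far above the 1–2 mol% customary for HOPS. If yours behaves similarly, the borrowed blend could give a false negative. The evidence is slim even in baker's yeast and does not cover your species, so treat 10 as a starting point to test.

1. Fix 52.4 mol% of every blend as follows: 18 dilinoleoyl PE, 18 soy PI, 8 ergosterol, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 1 diacglycerol-type neutral lipid (diacylglycerol) and 1 fluorescent PE. Keep all of these. For the baker's yeast complex, abundant PI3P cannot rescue a dilinoleoyl PC/PE base or a switch to palmitoyl-oleoyl chains.
2. Divide the remaining 47.6 mol% between long-chain PI3P and dilinoleoyl PC. I suggest PI3P at 2, 10 and 15, with PC at 45.6, 37.6 and 32.6. If you can buy enough for only one blend, choose the middle one.
3. Extrude each to 100 nm, and reserve some to remain Rab-free.
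4. Give the rest one Vps21–GDI per 1,000 lipids, together with GTP at 1 mM and EDTA at 20 mM. Hold at 30 °C for half an hour, then add magnesium chloride to 25 mM.
5. Bring lipid to 0.17 mM and CORVET to 100 nM, and leave for ten minutes at 27 °C. Triplicates with and without Rab use eighteen reactions. Add buffer-only tubes for every blend.
6. Record total fluorescence, pellet the clusters for five minutes at 2,500 × g, and record the supernatant. The fraction tethered is (total − supernatant)/total.

A signal above both controls supports Rab-dependent tethering on that membrane. If every blend is negative, your complex may still be active and prefer other lipids. Your neighbours' HOPS with Ypt7 would check the technique, but HOPS is too tolerant of composition to settle that question.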